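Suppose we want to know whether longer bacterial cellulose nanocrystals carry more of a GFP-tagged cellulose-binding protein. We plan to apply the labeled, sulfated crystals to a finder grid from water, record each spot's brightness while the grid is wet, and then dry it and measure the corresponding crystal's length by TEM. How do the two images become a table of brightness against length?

Each pair comes from matching coordinates, so it requires one crystal to keep one position. Deposited from water, these crystals move and tend to clump during drying, which breaks that correspondence. Drying before either image sacrifices much of the fluorescence. We therefore need positions that survive the change from wet to dry. If weak attachment is what lets crystals wander, a surrounding gel should restrain them. In practice, gelatin reduces clumping and permits matching. So mix crystals at 0.002 mg/mL with an equal mass of 2% gelatin, warm at 45 °C for 15 minutes, cool, and deposit that mixture.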